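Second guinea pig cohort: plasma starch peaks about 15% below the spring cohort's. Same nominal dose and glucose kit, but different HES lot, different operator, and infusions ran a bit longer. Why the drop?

The longer infusion is my first suspect, especially if the peak sample was also later, because small HES molecules leave plasma even during dosing. A modest overrun alone may not explain 15%, though. I'd check in this order:

1. Compare actual infusion and sampling times, and simulate them using the spring kinetics. Lower peaks with similar later concentrations favour timing. Fix the duration by pump and time samples from its stop.
2. Check delivery and sampling with the operator. Unflushed dead space matters at guinea pig volumes, and residual saline dilutes catheter samples. Prime with HES, weigh syringes and standardise the discard volume.
3. Assay both lots side by side. A more substituted lot yields less glucose after hydrolysis, so calibrate each cohort against its own lot.
4. Rerun stored spring plasma with the new samples. If the gap disappears, suspect hydrolysis, dilution or free glucose subtraction, and reassay the affected batch.

The last two checks fit into one run, so do that before using more animals. If everything agrees, compare body weights and haemoglobin dilution, since plasma volume per kilogram may differ, and check the confidence interval, because 15% can be chance in small cohorts. If timing differed, compare the cohorts by area under the curve, which is less sensitive to it.

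Substitution can also rise during infusion, making enzymatic kits read low even at the peak. Your cohorts may share that bias equally, but if the gap remains unexplained, see whether it closes when you assay the hydrolysates with o-toluidine, which also detects substituted glucose.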